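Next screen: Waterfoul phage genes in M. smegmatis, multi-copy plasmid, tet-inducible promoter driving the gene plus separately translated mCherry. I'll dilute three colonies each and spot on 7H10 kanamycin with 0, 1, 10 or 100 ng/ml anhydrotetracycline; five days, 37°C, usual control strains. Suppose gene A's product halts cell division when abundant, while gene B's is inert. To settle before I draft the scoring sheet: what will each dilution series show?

The obvious expectation is that gene A gives inducer-dependent loss of growth and gene B does not. Without anhydrotetracycline, both should run from confluent patches to separate colonies at about the same dilutions as the nontoxic control. As inducer rises, A should lose colonies from the dilute end or form only pinpoints, while B stays unchanged in number and size.

Promoter leak could undo this. With a multi-copy plasmid, some product is made even without inducer, and a very potent inhibitor could make the uninduced reference sick or prevent transformants from appearing. However, A stops division only when abundant, and repressed expression should be far below induced expression. Leak would have to approach that inhibitory level to erase the contrast, and nothing here suggests it will. Comparing A with the nontoxic control on the zero plate will show any small baseline effect.

The straightforward prediction therefore holds, with similar patterns expected from all three colonies.

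**Gene A:** Expect normal growth at 0 ng/ml and little or no change at 1 ng/ml. At 10 ng/ml, inhibition may be partial or strong, depending on how much product is needed. At 100 ng/ml, expect the greatest loss, probably several tenfold dilutions, with perhaps a film or a few escape colonies in the densest spots. Arrested cells may make too little biomass to look pink.

**Gene B:** Expect the same dilution endpoint on all four plates. Spots should be their usual off-white without inducer and pinkest at 100 ng/ml, confirming that the transcript is induced.

**Controls:** The toxic strain should lose growth with inducer, and the nontoxic strain should resemble B.

Give the sheet columns for last dilution with growth, colony size and colour for each replicate at each dose, and score A as inhibitory and B as having no growth effect.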